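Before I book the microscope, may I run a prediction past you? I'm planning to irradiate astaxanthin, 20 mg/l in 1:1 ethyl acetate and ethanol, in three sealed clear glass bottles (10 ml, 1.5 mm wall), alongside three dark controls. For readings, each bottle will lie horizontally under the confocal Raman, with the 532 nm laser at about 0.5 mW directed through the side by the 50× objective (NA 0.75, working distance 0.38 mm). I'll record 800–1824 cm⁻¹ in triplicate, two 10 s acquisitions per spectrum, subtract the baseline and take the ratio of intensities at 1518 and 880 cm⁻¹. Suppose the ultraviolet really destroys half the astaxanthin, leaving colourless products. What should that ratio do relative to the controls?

Let's follow what each component does. Astaxanthin gives the resonance-enhanced 1518 cm⁻¹ band, and ethanol supplies the 880 reference. Ethyl acetate adds neighbouring bands, but these stay constant, and sealing limits evaporation. Colourless products lose resonance, so we'd expect the ratio to halve. The laser could bleach pigment, but at 0.5 mW, with molecules diffusing through the focus, that should be minor.

Then we come to the bottle, which is also part of the optics. We have 0.38 mm of working distance and 1.5 mm of wall. Refraction stretches our reach to roughly 0.6 mm, or somewhat more for the steepest rays, but the objective still touches the bottle with its focus inside the glass. Confocal collection then rejects most of the signal from the liquid.

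So we won't get a dependable halving. Irradiated and dark bottles will both give mainly glass background, and the ratio will largely reflect noise and baseline subtraction. Before booking, we should arrange an objective with several millimetres of working distance, or plan to read aliquots under a thin coverslip in a sealed cell. Once an untreated sample shows clear ethanol and astaxanthin bands, we can expect about half the control ratio.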